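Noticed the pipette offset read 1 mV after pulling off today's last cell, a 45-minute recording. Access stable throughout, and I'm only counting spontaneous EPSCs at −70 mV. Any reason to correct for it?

No, there's no reason to correct for it. A drift of 1 mV over 45 minutes is normal, and with stable access I'd keep the cell and analyze it as usual.

At worst, you finished the recording at −69 or −71 mV. With AMPA currents reversing near 0 mV, that changes the driving force by about 1.4%, or roughly 0.3 pA on a 20 pA event. That's well below typical recording noise and will have a negligible effect on how many events cross your detection threshold.

Just note the value with the cell. If you start seeing drifts of around 5 mV or more, rechloride the pipette wire and check the bath reference.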